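A rule fitted to one class of things treats that class's quirks as universal, and so understates how different another class can be.

Consider warming mice to mimic fever. A chamber temperature that suits a common strain overheats a second strain, although the second is cooler at rest. Its hyperactivity possibly supplies extra heat. The setting describes the first strain as much as the chamber.

Similarly, earthworm tests moisten soil to a percentage of its holding capacity chosen for an artificial mix. Natural soils at that percentage can be too dry, since their fine pores withhold water. In both cases, equal settings conceal unequal effects.

**Worked case**

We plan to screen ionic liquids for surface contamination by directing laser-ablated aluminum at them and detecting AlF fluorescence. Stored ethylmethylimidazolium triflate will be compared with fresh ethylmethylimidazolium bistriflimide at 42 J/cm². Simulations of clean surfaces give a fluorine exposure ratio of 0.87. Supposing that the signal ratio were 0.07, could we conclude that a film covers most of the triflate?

Exposure, like chamber temperature or moisture percentage, is being trusted to mean the same thing in two systems. That credits triflate with bistriflimide's productivity, and any shortfall gets blamed on a film that need not exist.

In fact, 0.07 is about what clean triflate gives. Changing the anion can alter AlF yield more than tenfold even with similarly exposed CF₃ groups. Competing reactions or secondary AlF loss are probably responsible.

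The baseline must therefore be measured on the same anion. Obtain independently sourced triflate, verify it by proton and fluorine NMR, and alternate it with the stored sample at identical fluence. To match bistriflimide's signal-to-noise, average about 14 times longer, or 200 times if background dominates.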